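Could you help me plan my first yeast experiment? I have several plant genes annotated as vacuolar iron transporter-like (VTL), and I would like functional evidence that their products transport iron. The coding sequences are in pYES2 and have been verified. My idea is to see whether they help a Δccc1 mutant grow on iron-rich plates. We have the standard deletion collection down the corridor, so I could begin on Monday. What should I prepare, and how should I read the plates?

Your most useful preparation is to ask another laboratory for DY150 Δccc1 and its wild-type parent. Your collection is probably in BY4741. Some VTLs that give partial rescue in DY150, a W303 derivative, give none in BY4741, so the convenient strain could make a working transporter look inactive. Testing more colonies would not reveal the mistake.

Here is the order I would follow.

1. Secure the DY150 pair. Failing that, knock out CCC1 in another W303 strain and validate the deletion, its iron sensitivity and its response to positive controls.
2. Introduce each candidate into the mutant. In the same background, prepare wild type with empty pYES2, mutant with empty pYES2 and mutant with Arabidopsis VIT1. Add an established complementing VTL if you can, as VIT1 alone cannot show that modest activity is detectable.
3. Bring the cultures to equal density and make fivefold serial dilutions. Spot them on synthetic galactose agar lacking uracil, both with and without 5 mM FeSO4.
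4. Read the controls first. All strains should grow without the supplement, and iron should hold back the empty-vector mutant while the positive controls grow. Titrate the iron if that contrast is poor.
5. Judge your genes against the empty-vector mutant. They need not match wild type.
6. Follow up negatives with less iron and with checks of protein abundance and location. Persistent failure still does not rule out transport in the plant.

If you try the collection strain while waiting, treat any negative as unresolved and repeat it in DY150 before altering constructs. This advice has a narrow evidence base, and BY4741 may serve for some transporters. Having both sets of plates would tell you about yours.

Describe a rescue as support for iron export from the cytosol. Claims about vacuolar delivery, metal specificity or location in plant cells need further experiments.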